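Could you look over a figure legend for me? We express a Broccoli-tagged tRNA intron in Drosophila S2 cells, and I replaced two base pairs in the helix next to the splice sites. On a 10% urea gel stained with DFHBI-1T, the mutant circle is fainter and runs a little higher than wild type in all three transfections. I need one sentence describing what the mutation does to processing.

The customary sentence would call the higher band "consistent with altered cleavage," but that assumes mobility measures length. Circles can keep some structure in urea, and substitutions can reproducibly slow them with the junction unchanged. For now, write, "The mutant circle migrates more slowly; the cause is undetermined." Then perform RT-PCR with divergent primers on both samples, sequence the junctions, and align each to its own precursor. If they match, state that no splice-site change was detected, and offer conformation or modification as the leading, untested explanations.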